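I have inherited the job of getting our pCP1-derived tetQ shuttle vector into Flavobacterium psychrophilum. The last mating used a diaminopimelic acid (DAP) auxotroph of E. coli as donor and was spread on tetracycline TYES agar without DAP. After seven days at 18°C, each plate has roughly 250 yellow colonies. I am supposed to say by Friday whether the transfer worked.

What would these plates look like if nothing had transferred? Possibly just the same. This species can produce hundreds of plasmid-free colonies on tetracycline TYES by days 6–7. Omitting DAP only removes the donor, and yellow pigment only identifies the recipient. For now, my answer is that we cannot tell.

I can restreak some beside the parent and extract plasmid, but I may find nothing. Even 20 random negatives would only put the true fraction below about 3/20, with 95% confidence.

My effort is better spent on the selection. I will replace the tetQ coding sequence with aac(6′)-aph(2″), keep its expression signals, and select on 10 µg/mL gentamicin. I also need a mating with the plasmid-free donor, matched for cell numbers, plate batch and incubation time. Checking daily, I expect real colonies around days 3–4 and none on the control. I will report success once restreaked colonies yield plasmid.

The evidence for this swap covers one strain on one medium, so that control will tell me whether it holds for ours.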